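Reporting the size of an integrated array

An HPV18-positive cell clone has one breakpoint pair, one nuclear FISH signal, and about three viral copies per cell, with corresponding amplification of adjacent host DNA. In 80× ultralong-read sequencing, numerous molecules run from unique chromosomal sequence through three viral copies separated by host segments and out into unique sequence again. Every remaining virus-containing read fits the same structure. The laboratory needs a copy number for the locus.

A cell's total can overstate one locus when shallow sequencing overlooks the two host junctions of a separate, virus-only array. In this clone, however, deep sequencing has read the locus from end to end and accounted for every viral read. A hidden tandem array would have produced reads with directly adjoining viral genomes, which would not fit that structure. There is consequently nothing to apportion by blotting or fiber-FISH. Count the units in the spanning reads, and report three viral copies in one alternating array at the mapped locus.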